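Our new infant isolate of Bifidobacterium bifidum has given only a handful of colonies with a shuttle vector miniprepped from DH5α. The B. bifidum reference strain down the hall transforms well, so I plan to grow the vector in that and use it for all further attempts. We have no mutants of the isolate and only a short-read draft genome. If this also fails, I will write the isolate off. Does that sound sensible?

A failure could wrongly label your isolate untransformable. The reference strain's methylation need not match your isolate's restriction systems, and it can give fewer colonies than no methylation at all. DH5α adds its own marks too.

Retransform the verified vector into dam⁻ dcm⁻ E. coli and make that your default source. The penalty's size is uncertain, so test equal amounts from each host on one cell batch, in triplicate, including no-DNA controls. Calculate colonies ÷ (micrograms × fraction plated), and choose the reference strain only if it beats unmethylated DNA.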